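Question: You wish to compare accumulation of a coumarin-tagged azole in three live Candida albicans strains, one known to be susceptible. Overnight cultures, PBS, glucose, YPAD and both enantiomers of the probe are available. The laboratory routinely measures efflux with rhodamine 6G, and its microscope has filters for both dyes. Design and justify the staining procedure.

Model answer: An established assay is available, but for a chemically different tracer. Tracers can differ in the cell state they need for accumulation, so inherited conditions may produce darkness unrelated to export. Starving these strains in buffer, as for rhodamine, would make even the susceptible one appear to expel the azole.

This probe does not visibly label C. albicans in PBS, even with glucose. It needs rich medium, probably because labeling depends on growth. I would dilute the cultures 1:50 into YPAD, shake for two hours at 30 °C, add 1 µM probe for two hours, and wash and mount in PBS. The run counts only if the susceptible strain stains.

Because the tracer is itself a drug, extended treatment can boost its entry, probably by permeabilizing membranes. I would therefore follow both enantiomers over time and compare strains before the potent one's signal rises away from the weaker one's.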